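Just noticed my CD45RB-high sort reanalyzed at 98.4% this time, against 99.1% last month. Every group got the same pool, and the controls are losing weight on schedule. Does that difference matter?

No, that difference doesn't matter. Both are good sorts, and 0.7 percentage points is within the ordinary variation of a reanalysis. A little debris, a modest event count or cells falling just outside the gate on their second pass can easily account for it.

The reason to care about purity here is that contaminating Tregs can blunt the colitis, and your controls losing weight on schedule show that the inoculum is doing its job. Because every group received the same pool, any contaminants were also shared equally and won't bias your comparisons. If you later combine this run with last month's, include experiment as a blocking factor, as you would even with identical purities.

Record the 98.4%, keep the reanalysis file and carry on as planned.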